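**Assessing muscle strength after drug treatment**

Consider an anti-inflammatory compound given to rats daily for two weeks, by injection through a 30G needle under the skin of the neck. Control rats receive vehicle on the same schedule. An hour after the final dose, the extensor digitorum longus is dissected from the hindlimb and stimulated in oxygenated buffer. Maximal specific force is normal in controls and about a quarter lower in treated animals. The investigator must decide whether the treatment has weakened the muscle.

Force recordings reflect any recent puncture of the muscle itself: two lengthwise 30G passes through an isolated rat extensor digitorum longus can remove roughly 30% of its maximal force. Here, however, the needle entered beneath the skin of the neck and never touched the tested muscle. No puncture allowance or needle-only muscle group is required.

Proceed with the standard analysis. Subtract the control mean from the treated mean and calculate a confidence interval, counting each rat once. If the interval excludes zero, attribute the weakness to the treatment.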